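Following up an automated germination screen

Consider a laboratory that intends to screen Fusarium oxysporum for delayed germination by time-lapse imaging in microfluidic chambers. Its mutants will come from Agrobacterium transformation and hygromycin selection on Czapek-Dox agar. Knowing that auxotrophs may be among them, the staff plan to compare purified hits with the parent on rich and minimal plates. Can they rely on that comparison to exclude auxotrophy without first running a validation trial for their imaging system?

Yes. The comparison asks directly whether a strain can grow alone without added nutrients, and the answer does not depend on the instrument that flagged it. The parent provides a control in every run. The original selection plate cannot do the same job, because some mutants recovered there later grow only on rich medium.

What matters most is the inoculum. Use bacteria-free cultures descended from single spores, raise them on rich medium, and wash their conidia so that neither other organisms nor leftover medium accompany them. Adjust each suspension to 10^7/ml. Spot 2 μl, leaving ample space between strains, on potato dextrose agar and on Czapek-Dox agar free of supplements and antibiotics. Incubate for 7 days at 25°C, and judge diameter and appearance against the parent.

A hit that falters only on minimal agar needs nutritional follow-up, and one that falters on both has a general growth defect. For a hit that is normal on both, the laboratory can set auxotrophy aside and move on to identifying and confirming the gene.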